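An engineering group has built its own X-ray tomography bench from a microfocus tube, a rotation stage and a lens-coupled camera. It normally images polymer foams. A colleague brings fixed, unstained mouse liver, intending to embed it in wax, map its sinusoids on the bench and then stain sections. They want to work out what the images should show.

Wax will fill these pores, whereas foam contains gas. Boundary contrast roughly follows density difference, so protein against wax gives 1.35 − 0.90 = 0.45 g/cm³. That suffices in some laboratories only, so first test narrow cores with long exposures, drift correction and phase retrieval against matching histology.

Air gives 1.35 − 0 = 1.35 g/cm³, three times more. Hence, if wax fails, acidify, wash, dehydrate in ethanol, snap-freeze, lyophilise and scan dry. Rehydrating and embedding still allows H&E and immunostaining, checked against controls. Architecture largely remains, but lengths can fall to two-thirds, leaving (2/3)³ ≈ 30% of the volume.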